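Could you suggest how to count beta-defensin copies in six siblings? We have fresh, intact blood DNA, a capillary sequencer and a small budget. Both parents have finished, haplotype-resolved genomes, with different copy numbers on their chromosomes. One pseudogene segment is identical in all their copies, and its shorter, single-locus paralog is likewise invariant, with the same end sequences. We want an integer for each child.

Degraded DNA is the usual worry with ratios, but yours is intact.

The inexpensive choice is a paralog ratio test, in which one primer pair amplifies both repeat and reference. That makes a single recognition step responsible for the whole count, and anything it overlooks appears not to exist. One microRNA counting panel, for unknown reasons, can miss even the dominant microRNA in induced neurons.

In a ratio test, such a loss needs copies that differ under a primer. A variant, especially likely in a pseudogene, can then silence one copy and turn four into a convincing three.

Your siblings, however, inherit their copies from chromosomes that you have already read, and none differs in that segment. Put one primer pair on the shared ends, run the children in duplicate with the parents as calibrators, and report the integers as copy numbers.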